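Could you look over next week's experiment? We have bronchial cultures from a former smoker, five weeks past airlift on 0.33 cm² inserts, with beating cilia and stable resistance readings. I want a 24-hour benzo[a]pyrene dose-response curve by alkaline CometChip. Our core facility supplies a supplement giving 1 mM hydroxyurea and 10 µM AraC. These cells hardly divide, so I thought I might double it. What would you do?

I would dilute it fourfold, to 0.25 mM hydroxyurea and 2.5 µM AraC. Slow division does not justify more. Even normal strength raises vehicle damage in differentiated cultures, which could flatten your curve.

1. Verify the dilution first, as it has had little testing across donors. Compare zero, one-eighth, one-quarter, half and full strength in the basal medium throughout exposure.
2. Clear the mucus and challenge each condition apically with vehicle or 25 µL of 7.5 µg/mL benzo[a]pyrene, both in buffered saline with 0.5% DMSO. That supplies roughly 0.57 µg/cm², where damage should become detectable.
3. Score each insert's median tail DNA. Select a strength that shows the response without harming the tissue or lifting controls past 20–30%.
4. Build your curve from about 0.04 to 1.14 µg/cm², with and without supplement, and match vehicle controls to each. The lowest doses may well be negative.
5. Confirm CYP1A1 induction, and follow resistance and apical lactate dehydrogenase release. Your top dose combined with the supplement may be cytotoxic.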